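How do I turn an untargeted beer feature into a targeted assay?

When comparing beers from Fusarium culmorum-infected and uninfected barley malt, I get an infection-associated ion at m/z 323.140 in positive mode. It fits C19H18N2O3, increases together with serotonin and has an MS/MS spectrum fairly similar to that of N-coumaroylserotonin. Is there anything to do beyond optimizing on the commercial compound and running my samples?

Yes, read the acyl ion in your beer's spectrum before choosing transitions. In this material, expect cinnamoyl at 131.050, whereas the commercial compound gives coumaroyl at 147.044. The neutral loss is then 192.090 instead of serotonin's 176.095, which puts the extra oxygen on the amine half. Such an isomer can track serotonin and look similar overall while escaping a method tuned on the standard.

If your spectrum agrees, optimize 323.1 → 131.05 on infected-beer extract, test 103.05 and 77.04 as qualifiers, and keep 147.04 for comparison. Look also for a slightly later cinnamoyl relative at 307.144. Spike in coumaroylserotonin, since a separate peak with a different acyl ion excludes that identity. Finally, confirm that your transitions coelute with the untargeted feature and exceed the control signal.

Call it a putative oxygenated cinnamoyl-serotonin derivative and use relative responses, because the amine is not confirmed. How widely this holds across cultivars and isolates is unknown, and other materials may contain true coumaroylserotonin, so repeat the check for each matrix.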